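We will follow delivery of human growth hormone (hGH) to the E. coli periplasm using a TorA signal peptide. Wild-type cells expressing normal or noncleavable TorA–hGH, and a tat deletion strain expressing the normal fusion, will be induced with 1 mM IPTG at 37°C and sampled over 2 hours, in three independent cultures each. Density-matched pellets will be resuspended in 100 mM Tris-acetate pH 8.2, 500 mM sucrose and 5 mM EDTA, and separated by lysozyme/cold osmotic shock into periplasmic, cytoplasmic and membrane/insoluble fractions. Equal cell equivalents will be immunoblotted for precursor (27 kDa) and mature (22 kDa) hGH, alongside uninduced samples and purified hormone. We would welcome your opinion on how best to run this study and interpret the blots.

Tat carries folded proteins across the inner membrane, after which signal peptidase removes the TorA peptide. Osmotic shock then releases soluble periplasmic proteins, along with cytoplasm from any cells that burst. Cytoplasmic proteases can also trim TorA, so a 22 kDa band alone does not establish export.

Could trimming plus leakage mislead you? Your tat deletion largely answers this. It should trim the fusion too, and its weakened envelope makes it more prone to leak. If it contains plenty of soluble hGH but releases little, leakage is a poor explanation for a strong wild-type periplasmic band. Reprobing for GroEL and a periplasmic marker such as DsbA will document the separation.

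Run the study as planned, using reducing gels and unsaturated exposures. Expect the noncleavable fusion mainly in the membrane/insoluble fraction, where anchored and aggregated protein are indistinguishable. Mature hGH that accumulates in the wild-type periplasm, comigrates with purified hormone and is largely absent from that fraction in both mutants and uninduced cells supports Tat-dependent export and signal peptide cleavage.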